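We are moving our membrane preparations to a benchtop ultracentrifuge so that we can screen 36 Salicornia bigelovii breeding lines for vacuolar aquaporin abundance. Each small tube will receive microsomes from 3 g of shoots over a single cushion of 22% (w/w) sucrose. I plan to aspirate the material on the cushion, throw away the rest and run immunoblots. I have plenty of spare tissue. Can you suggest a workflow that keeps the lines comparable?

Change the cushion before scaling up, because most of your tonoplast would go out with the waste. Your cushion is about 1.09 g/mL, and this species' shoot tonoplast is thought to band at 1.11–1.13 g/mL, around 26–31% sucrose. That figure is approximate, so calibrate with your spare tissue.

Use one buffer recipe throughout, adjusted to sap osmolality with sucrose. In a swinging-bucket rotor, run microsomes through continuous 20–45% sucrose for 14 hours at 100,000 × g and 4°C. Measure sucrose in twelve equal fractions by refractometry, and find the V-ATPase peak by immunoblotting. Check its overlap with plasma membrane, thylakoid, endoplasmic reticulum and mitochondrial markers.

Then give each small tube two layers, one slightly lighter and one slightly denser than that peak. Start with two to three hours at 100,000 × g and aspirate where the layers meet. For several contrasting lines, compare total V-ATPase in that interface, the top band and the pellet. Begin the screen once the interface consistently holds most of it.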